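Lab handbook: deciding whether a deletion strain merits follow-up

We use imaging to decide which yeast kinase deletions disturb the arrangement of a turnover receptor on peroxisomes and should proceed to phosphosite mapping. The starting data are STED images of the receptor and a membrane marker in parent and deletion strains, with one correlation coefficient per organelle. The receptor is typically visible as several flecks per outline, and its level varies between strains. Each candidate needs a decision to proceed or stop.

Flecked images arise when a scarce protein is only partly labelled and then viewed through a very small detection spot. The flecks mark the right membrane, but their pattern is largely chance. A deletion that merely lowers receptor abundance can therefore lower correlation and be wrongly advanced. The relationship is observed r ≈ true r × √(q1 × q2), where q is the genuine fraction of variance in each channel.

1. Assign HaloTag, silicon rhodamine and STED to the membrane marker. Every measurement depends on its outline, and Halo usually gives denser labelling than SNAP.
2. Measure the receptor as a GFP fusion by confocal imaging. This matters most, because it gathers more signal per spot. Take GFP first or interleave it to limit bleaching, and check registration.
3. Start with the weakest-expressing strain, since our preference for GFP comes from signal appearance and needs local confirmation. Verify location by STED in a separate receptor-Halo strain. Permit dual STED correlation only when both labels are adequate and both profiles reproduce. Matching repeat frames do not rule out incomplete labelling.
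4. Match culture time and organelle size between strains. Methanol cultures can progress from one large peroxisome at six hours to clusters by sixteen, changing the geometry.
5. Draw contours on the marker, sample both channels, and calculate Pearson's r per organelle. Show all values with receptor intensity to expose brightness effects. Circularly shift one profile to obtain a chance reference.
6. Average receptor intensity separately over contacts and exposed membrane. Adjacent membranes can blur together and raise r, and a single number misses redistribution.

Advance a deletion when its difference persists at comparable brightness and size. Conclusions apply at confocal resolution. Mark near-zero results as inconclusive if organelles are dim or below about 250 nm.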